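I would have guessed that mice with a cooler resting temperature need at least as warm a chamber to mimic fever. In fact C58/J mice, though cooler at rest, overheat at the setting that suits C57BL/6J. Their hyperactivity may contribute, but that is untested.

I've also been reading about dual-energy CT, which distinguishes materials by how they attenuate two X-ray energies. Its correction for body size is built around iodine. Calcium varies less with size, so the correction overshoots. Both procedures treat one subject's response as though every subject shared it.

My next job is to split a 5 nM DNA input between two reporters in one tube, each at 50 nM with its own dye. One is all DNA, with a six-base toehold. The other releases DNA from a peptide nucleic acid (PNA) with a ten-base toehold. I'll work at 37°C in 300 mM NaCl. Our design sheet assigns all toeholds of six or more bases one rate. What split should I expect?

That single rate describes one class of molecule, and I'm about to use it for two. Any real difference between them vanishes on paper. DNA is my reference strain, or my iodine, and the sheet makes PNA its twin, predicting an even split. If the PNA channel came out dim, I'd be tempted to blame its dye.

PNA's tight binding is no more reassuring than a mouse's resting temperature. In these conditions its displacement rate has no plateau at six bases, and at ten it only approaches 10⁵ M⁻¹s⁻¹, against roughly 10⁶ for DNA. I should therefore expect about a tenth of the input, or less, to go initially to the PNA. I'll keep the ten bases, since shortening would worsen matters, and divide the input into separate wells. At 50 nM the PNA well should need some 8 to 26 minutes for 90% signal, so I'll follow it for an hour.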